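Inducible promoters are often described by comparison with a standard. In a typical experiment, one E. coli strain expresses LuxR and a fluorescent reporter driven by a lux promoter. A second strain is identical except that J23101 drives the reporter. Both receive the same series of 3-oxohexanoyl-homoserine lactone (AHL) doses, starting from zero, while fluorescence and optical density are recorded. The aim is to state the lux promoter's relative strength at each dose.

J23101, although called constitutive, can be repressed when LuxR and AHL are both present. Losing a fraction r of its activity inflates a dose-matched ratio by 1/(1 − r), potentially severalfold at high doses.

From background-subtracted fluorescence F and optical density OD, calculate S = (dF/dt)/OD, averaged over exponential growth. Divide every test value by S of the solvent-only reference to obtain Relative Promoter Units.

Evidence for this repression is limited, so use the dosed reference solely to measure it in your cells: r = 1 − S(with AHL)/S(without AHL).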